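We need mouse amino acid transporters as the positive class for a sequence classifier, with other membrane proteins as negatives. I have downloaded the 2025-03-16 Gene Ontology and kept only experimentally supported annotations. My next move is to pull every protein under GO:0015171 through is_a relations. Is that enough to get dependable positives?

No, because experimental evidence supports a protein's annotation, while the is_a links above it can still be wrong. That release counts glutamate-gated ion channels (GO:0004970) as amino acid transporters, although glutamate only opens them.

Read the definition of each term contributing proteins, and require that an amino acid crosses the membrane. Remove failing terms and their descendants, including the GO:0004970 branch. Then match direct annotations to the remaining terms, keeping proteins with independent valid support. Finally, check that the Gria, Grik and Grin receptors have left your positives and known carriers remain.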